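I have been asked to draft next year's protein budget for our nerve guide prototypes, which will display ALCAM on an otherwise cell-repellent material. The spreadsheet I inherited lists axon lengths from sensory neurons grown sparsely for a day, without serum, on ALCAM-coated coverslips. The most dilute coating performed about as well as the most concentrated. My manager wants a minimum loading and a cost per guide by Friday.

Budgeting from the weakest coating could give us guides that grow nothing. Those axons may have relied on cell-shed proteins adsorbed to glass, support our guides will lack.

I need the real density requirement first. I'll block the glass between hexagonally arranged gold nanodots with polyethylene glycol (PEG), anchor ALCAM by a membrane-proximal His tag, and widen the spacing until growth fails. Assuming single occupancy, spacing d in nanometers gives 1.155 × 10⁶/d² molecules/µm².

Not every lab sees such masking, so I'll test bare glass and confirm that PEG alone stays empty. Friday's estimate must be provisional.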